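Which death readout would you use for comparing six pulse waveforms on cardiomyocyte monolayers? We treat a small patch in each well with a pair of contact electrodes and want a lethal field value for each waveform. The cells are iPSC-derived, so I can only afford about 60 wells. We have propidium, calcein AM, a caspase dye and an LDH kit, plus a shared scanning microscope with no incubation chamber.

I'd use calcein AM with propidium, imaged once at 24 hours. That allows for resealing and delayed death, and needs no incubation chamber. Stain for 30 minutes at 37 °C with about 1 µM calcein AM and 3 µM propidium, then tile-scan each patch. Measure the calcein-negative area, using propidium as confirmation because dead cells can detach. The lethal field is the contour enclosing that same area in a field model of your electrodes.

Each well then gives its own threshold, so you don't need a voltage series. I'd spend six wells finding voltages, six on shams with the electrodes placed, and 48 on eight replicates per waveform, spread across at least three platings. Aim for lesions extending well beyond the electrode footprints but clear of the wall.

Unipolar pulses of about 100 µs or longer can coat a thin cathode with bubbles that distort the field. This varies between setups, so test any such waveform in cell-free medium first. If it bubbles, use and model a wider cathode for all six, and read the threshold at the lesion's edge beside the anode.

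LDH gives no spatial boundary, and caspase misses non-apoptotic death, though it is useful later for asking about mechanism. If microscope access rules out 24 hours, a fixed four-hour endpoint is workable, but it may rank waveforms differently if they kill at different speeds.

Change solutions gently, since beating sheets can peel from the lesion edge, and stain each plate just before its scan. Mark the electrode orientation on the plate so you can align the images with the model.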